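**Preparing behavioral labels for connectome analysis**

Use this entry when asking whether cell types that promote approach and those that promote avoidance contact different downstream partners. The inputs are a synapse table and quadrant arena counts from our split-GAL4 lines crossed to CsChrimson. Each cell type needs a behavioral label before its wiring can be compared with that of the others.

1. Locate the interleaved empty split-GAL4 controls with matching effector, rearing, retinal and lighting. These flies can show repeatable red-light attraction that empty GAL4 flies lack. If they are missing, rerun the assay before labeling anything.
2. Score every group as PI = (lit − dark) / total, and plot the controls by day. The attraction is not widely documented, so we need our own estimate of its size and stability.
3. Subtract the mean control PI from each line's mean. With an attracted baseline, raw scores put neutral cells in the approach class and hide aversive cells at zero, so the wiring comparison would use the wrong groups.
4. Assign approach or avoidance only where the difference is reliably positive or negative after multiple-comparison correction, because screening produces chance hits.
5. Assign neutral only if the difference's confidence interval fits inside a margin set in advance. Leave the rest unresolved, since noisy data do not demonstrate neutrality.
6. Confirm influential labels with another driver, because off-target expression can attach behavior to the wrong cell.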